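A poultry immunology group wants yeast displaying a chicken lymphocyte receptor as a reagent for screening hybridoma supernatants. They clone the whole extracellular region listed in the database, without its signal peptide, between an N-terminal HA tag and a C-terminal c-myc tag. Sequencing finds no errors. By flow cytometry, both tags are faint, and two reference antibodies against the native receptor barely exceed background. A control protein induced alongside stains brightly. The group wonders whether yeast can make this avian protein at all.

**Question 1. Do these data show that the receptor cannot fold in yeast?**

They do not. An extracellular annotation can run past the fold into a short hydrophobic stretch beside the membrane. That stretch, like a native signal peptide left in place, can depress both tags and almost eliminate conformational binding. The whole fusion probably aggregates and stays inside the cell, which would explain why even HA is faint.

**Question 2. What should the group do next?**

They should locate hydrophobic residues outside the predicted fold and delete them, trying a nearby exon junction as the endpoint and keeping structural cysteines and required epitopes. They should then stain the long and short versions from three independent inductions and divide each geometric mean by the short version's.

**Question 3. How should they read the ratios?**

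Low ratios for both tags mean the stretch impairs display, and still lower antibody ratios suggest it impairs folding too. If binding stays weak after trimming restores the tags, the fold may also be unstable. The precedent is a single mammalian protein, so only this comparison can settle the chicken case.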